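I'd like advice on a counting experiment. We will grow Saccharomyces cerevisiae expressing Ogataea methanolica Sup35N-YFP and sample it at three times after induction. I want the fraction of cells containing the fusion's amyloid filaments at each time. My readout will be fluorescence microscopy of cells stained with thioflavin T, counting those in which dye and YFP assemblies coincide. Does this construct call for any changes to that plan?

Your plan is suitable. This construct does need special handling on semi-denaturing agarose gels, where its polymers enter only after boiling and partly survive that treatment. Someone reading only an unheated lane, or expecting boiling to leave pure monomer, could miss the amyloid. For a gel, I would have you examine both unheated and boiled aliquots.

You are counting cells under a microscope, however. Nothing is boiled, nothing has to migrate through agarose, and these filaments bind thioflavin T, so their gel behavior has no bearing on your count.

Stain each sample with 30 μM thioflavin T for 20 minutes, wash, and image the dye and YFP with the same settings at every time point. Use stained cells lacking the fusion to set the background, and unstained cells expressing it to check for bleed-through. Choose fields in transmitted light so that bright cells do not bias your selection.

For each time, divide the number of cells with dye-positive YFP assemblies by the number expressing YFP. Go ahead with the microscopy as you proposed it.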